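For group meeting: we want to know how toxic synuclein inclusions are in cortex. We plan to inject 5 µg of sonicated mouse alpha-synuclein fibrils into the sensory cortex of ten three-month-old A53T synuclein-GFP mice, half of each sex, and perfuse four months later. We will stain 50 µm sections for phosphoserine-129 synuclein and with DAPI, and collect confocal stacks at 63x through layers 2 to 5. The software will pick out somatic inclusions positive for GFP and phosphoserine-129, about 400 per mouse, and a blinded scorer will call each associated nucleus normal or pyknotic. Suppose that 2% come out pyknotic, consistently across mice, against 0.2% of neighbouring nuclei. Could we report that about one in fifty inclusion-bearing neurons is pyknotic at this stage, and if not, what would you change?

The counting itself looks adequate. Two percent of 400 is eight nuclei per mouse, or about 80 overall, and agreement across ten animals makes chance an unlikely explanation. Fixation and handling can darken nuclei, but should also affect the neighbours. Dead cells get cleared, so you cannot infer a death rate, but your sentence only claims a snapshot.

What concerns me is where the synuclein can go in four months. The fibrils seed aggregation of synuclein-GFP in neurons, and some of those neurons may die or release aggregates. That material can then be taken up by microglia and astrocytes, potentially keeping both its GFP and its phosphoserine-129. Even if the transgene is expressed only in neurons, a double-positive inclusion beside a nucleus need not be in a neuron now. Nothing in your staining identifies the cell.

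Nor does anything establish that the double-positive objects are all the inclusions. What does the second label buy you? GFP already shows the aggregated protein, so requiring phosphoserine-129 can only remove objects, some perhaps spurious and some perhaps real. Agreement across mice would not reveal a bias, since the same rule is applied to each.

Which objects it removes is something only experiment can tell you, and the findings in this line rest on little evidence so far. A minority of genuine inclusions do not stain, and they are often in cells with condensed nuclei, so the rule preferentially discards the outcome you want. The host problem is real too, since by this stage astrocytes can hold the large majority of cortical inclusions. Neither fact gives a correction factor for your animals.

You therefore cannot report one in fifty neurons. Select fields and inclusions on GFP shape and intensity alone, and record phosphoserine-129 afterwards. Rotate NeuN, GFAP and Iba1 through neighbouring sections, and report pyknosis per mouse for each cell type, retaining cells that carry no marker. You can check the loss cheaply in your first stacks by comparing nuclei beside stained and unstained inclusions. Confirm a sample of the unstained ones with anti-GFP, so that autofluorescent debris does not enter the count.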